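Fluorescent reporters are used to ask whether one yeast cell can answer mating pheromone and osmotic stress together. When sorbitol supplies the stress, many cells die, for unknown reasons. They stop making reporters and can glow red, so the responses falsely look exclusive.

Hydroxyurea is used to halt division temporarily in young liver flukes. After a long, strong treatment, dividing cells stay scarce for days, possibly having died, and true stem-cell genes can be rejected for failing to rebound.

Each method quietly assumes that the responding cells survive it.

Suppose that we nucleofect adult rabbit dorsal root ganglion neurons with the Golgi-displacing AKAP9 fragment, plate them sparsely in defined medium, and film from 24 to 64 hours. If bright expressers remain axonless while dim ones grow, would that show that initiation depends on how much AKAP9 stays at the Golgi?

Here too a missing response follows heavy exposure, which can remove the ability to respond at all.

- Days of fragment expression match the harsh treatments.
- Bright neurons match the cells at risk.
- Absent axons match silent reporters and failed rebounds.

Graded toxicity could give the same pattern, so the result would not prove dependence and might exaggerate it.

For rabbit this is a suspicion. In adult rat neurons of this type, the fragment works at 24–36 hours but compromises viability too much for long movies, whereas marked CRISPR knockout lowers AKAP9 by 48 hours and blocks initiation through 64. Count deaths among bright, dim and control cells throughout. For the long recording, pilot BFP-marked knockout with rabbit-matched guides, confirming depletion at 48 hours and survival equal to non-targeting controls before interpreting absent axons.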